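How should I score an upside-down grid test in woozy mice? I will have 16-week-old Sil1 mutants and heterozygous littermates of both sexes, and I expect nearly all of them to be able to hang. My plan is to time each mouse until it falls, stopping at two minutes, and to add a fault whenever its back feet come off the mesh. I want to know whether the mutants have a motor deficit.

Take the back-foot releases out of your fault count. Healthy controls let go with their hindpaws, while holding on with their forepaws, roughly twenty times as often as these mutants, so your tally would make the controls look worse. The timer will miss the deficit too, because both genotypes hang for most of the two minutes. The mutants mostly keep their hindpaws attached and pause about three times a trial, whereas controls rarely stop.

Film every trial and have someone blind to genotype count releases, count pauses and add up immobile time. Log missed grasps and grip loss leading straight to a fall separately. Pauses average just under 3 s, so try a 1 s minimum on coded pilot videos before fixing your rule. Record latency and how many mice reach 120 s. If hang times differ, divide counts and immobile time by time spent hanging.

Pool the sexes for releases, since only immobile time is established in each sex alone. Report the three measures separately, reading more immobility as worse function and more releases as probably better.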